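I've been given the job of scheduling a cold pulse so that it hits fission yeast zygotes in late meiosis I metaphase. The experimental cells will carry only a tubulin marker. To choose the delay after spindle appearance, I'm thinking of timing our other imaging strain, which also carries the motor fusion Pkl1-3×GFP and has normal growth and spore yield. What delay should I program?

That strain would give me too long a delay. Pkl1-3×GFP stretches out meiosis I metaphase in fission yeast and shortens the spindle, however healthy the cultures and spores look. My pulse could land in anaphase.

I'll film about 20 zygotes from each strain, using the experiment's medium, starting temperature and tubulin marker, and compare lengths and durations for assembly, metaphase and anaphase individually. Tagged timings are usable only where they agree. I'll set the pulse shortly before anaphase typically begins in the cells with untagged Pkl1.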